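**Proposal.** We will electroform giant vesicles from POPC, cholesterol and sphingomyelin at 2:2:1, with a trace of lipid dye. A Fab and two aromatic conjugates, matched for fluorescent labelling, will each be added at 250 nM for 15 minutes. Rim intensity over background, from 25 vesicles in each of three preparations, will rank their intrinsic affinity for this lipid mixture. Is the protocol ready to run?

**Review.** The design exposes dilute protein to a large, uncovered surface. Such surfaces gather molecules through numerous weak interactions, which causes error whenever the resulting signal is attributed to something else. Aromatic-conjugated Fabs can bind bare, cholesterol-rich vesicles while hardly touching antigen-negative cells, probably because cells have a glycocalyx. Had these vesicles been intended to report epitope recognition or off-target staining of cells, they could have exaggerated both.

The stated aim, however, is intrinsic affinity for the lipids. Protein that accumulates on the bilayer is exactly what the authors want to measure, and a polymer coat would suppress it. Bare vesicles are the correct material, and the unmodified Fab provides the reference for what each aromatic group adds. I recommend running the protocol as written.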